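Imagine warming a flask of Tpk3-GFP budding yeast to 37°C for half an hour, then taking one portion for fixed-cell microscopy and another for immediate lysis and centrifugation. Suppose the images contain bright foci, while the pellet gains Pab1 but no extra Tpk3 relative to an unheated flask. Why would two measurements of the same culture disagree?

The images record what is clustered after fixation, whereas the pellet records what sediments after unfixed lysis. Tpk3 does give this mismatch, and fixing before lysis makes it enriched. The cause is unsettled: fragile assemblies could disintegrate during fractionation, or fixation could generate clusters. To detect enrichment, give heated and unheated cultures 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine, before fractionating. Both readouts now depend on fixation, so you need one that does not. Image both cultures alive at their treatment temperatures, and require heat-induced foci before claiming recruitment.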